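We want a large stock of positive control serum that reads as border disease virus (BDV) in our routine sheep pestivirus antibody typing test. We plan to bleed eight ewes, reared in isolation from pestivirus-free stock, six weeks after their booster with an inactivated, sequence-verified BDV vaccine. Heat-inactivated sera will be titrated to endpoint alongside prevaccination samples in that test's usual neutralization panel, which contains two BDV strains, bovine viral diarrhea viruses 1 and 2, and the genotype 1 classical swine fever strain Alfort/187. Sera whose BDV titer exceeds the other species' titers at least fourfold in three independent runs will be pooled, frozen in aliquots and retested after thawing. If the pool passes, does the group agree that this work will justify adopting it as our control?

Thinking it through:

The serum has one job, which is to read reliably as BDV in this particular typing test. Could a pool pass these checks and still fail at that? Pestivirus antibodies cross-neutralize, so I expect some titer against the bovine viruses and Alfort/187, and boosting may broaden it. But typing rests on the ratio between titers, and that ratio is measured directly after the booster. A ewe with too broad a response would simply be excluded.

What about viruses outside the panel? Alfort/187 cannot represent every classical swine fever strain, and the pool might neutralize another genotype more strongly. That would matter if they were claiming that the test distinguishes all field infections. A routine control, however, only meets the routine panel, which is the one used to qualify it.

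Could something besides vaccine-induced BDV antibody produce the reading? Vaccines grown with bovine serum can carry traces of bovine pestivirus antigen, and isolation can occasionally fail. Yet prevaccination samples would reveal earlier exposure or background inhibition, heating removes complement activity, and any later response to a bovine virus large enough to confuse typing would spoil the fourfold margin and eliminate that serum.

Is the margin itself secure through pooling and storage? Neutralization endpoints commonly wander by a twofold step, so one fourfold result could be luck, but three independent passes make that much less likely. Neutralizing activities are roughly additive on mixing. If each serum has at least four times as much activity against BDV as against another virus, their sum should too, even when one strong responder dominates. Any surprise from mixing or freezing would then show up in the thawed aliquot, which is the very material they will use.

I agree, with high confidence, that a passing pool will justify adoption as the BDV positive control for this test. They should go ahead as planned.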